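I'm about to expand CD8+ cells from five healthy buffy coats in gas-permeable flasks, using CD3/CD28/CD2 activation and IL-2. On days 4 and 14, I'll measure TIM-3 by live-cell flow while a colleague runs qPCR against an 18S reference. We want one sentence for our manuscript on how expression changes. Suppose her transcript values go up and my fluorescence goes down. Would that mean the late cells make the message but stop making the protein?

No, those readings would not show that. They are the expected pattern in this culture, where total TIM-3 protein on an actin-normalized blot rises along with the message. Your antibody reaches only the cell exterior, and it misses more at day 14 because a bigger fraction of the protein is then inside. That is not necessarily the sole source of the mismatch.

What your plan lacks is a measure of total protein. Freeze a counted pellet from each donor whenever you stain, and note forward scatter in case cell size changes. Run equal cell equivalents on one immunoblot, detect TIM-3 with D5D5R, and quantify it both per cell and against β-actin.

Should the amount per cell stay level or grow, your stain is not reflecting total expression, and confocal imaging of permeabilized cells is the next step. Should it drop with the fluorescence, flow has the protein's direction right, and any rise against actin comes from the denominator. Write your sentence with three distinct findings: transcript, surface protein and total protein.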